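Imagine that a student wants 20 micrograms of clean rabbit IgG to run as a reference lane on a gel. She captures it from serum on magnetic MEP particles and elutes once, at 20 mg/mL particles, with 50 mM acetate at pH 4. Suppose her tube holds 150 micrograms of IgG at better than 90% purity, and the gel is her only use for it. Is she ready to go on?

A hasty verdict that her elution needs fixing would mistake what she is after. Yes, at this particle concentration weak acetate releases less than a fifth of bound rabbit antibody, against some three-quarters with 0.5 M at the same pH. Laboratories differ on this, so someone who needed yield would compare the two. But stronger acetate also brings off more albumin, and she wants one clean lane. She has several times the amount required, and she is drawing no conclusion about recovery. She should keep her eluate and load the gel.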